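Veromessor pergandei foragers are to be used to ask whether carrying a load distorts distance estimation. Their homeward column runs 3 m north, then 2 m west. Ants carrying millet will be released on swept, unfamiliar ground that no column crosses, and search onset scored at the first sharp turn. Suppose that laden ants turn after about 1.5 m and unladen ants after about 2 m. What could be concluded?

Model answer: Stray trail odour is an unlikely explanation, since no column crosses the test ground.

The difficulty is that a two-part journey is being scored with a rule that allows only one directed part. An animal reproducing such a journey must change direction along the way, so turning cannot by itself show that it expects to have arrived.

Here the northward run may be followed by an equally directed westward one. Search would then be placed a whole segment too early, and both groups would seem to underestimate the distance home badly. A load that merely brought the change of legs forward would be reported as shortening the estimated distance to the nest.

We can conclude only that laden ants reorient sooner. In this species, the first turn after displacement from a bent route can be a switch to the next leg, without pheromone or familiar views, probably prompted by the ant's running tally of its own movement. Falling short of 3 m does not exclude this, because switches can come at 40–80% of the distance to the bend. Record for five minutes and apply a Rayleigh test to each group's post-turn headings. If they cluster, with a 95% confidence interval that includes west, retracing is supported. Assign search only to a segment whose headings scatter.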